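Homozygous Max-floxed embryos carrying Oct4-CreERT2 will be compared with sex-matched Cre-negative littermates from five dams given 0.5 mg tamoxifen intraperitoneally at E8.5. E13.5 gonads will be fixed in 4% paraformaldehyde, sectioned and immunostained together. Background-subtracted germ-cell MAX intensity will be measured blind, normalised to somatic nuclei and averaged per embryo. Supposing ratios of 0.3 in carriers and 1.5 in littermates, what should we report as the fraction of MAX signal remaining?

Tamoxifen activates CreERT2 in Oct4-expressing germ cells, deleting Max there while leaving gonadal somatic cells intact as an internal staining reference. Tamoxifen could conceivably alter MAX levels by itself, but Cre-negative littermates receive the same maternal dose at the same time, five days before collection. Any such effect is therefore shared, and these embryos provide the right baseline for judging deletion. We will divide the carrier ratio by the littermate ratio, giving 0.3/1.5 = 0.20. We will report that about 20% of control germ-cell MAX signal remains at E13.5, an 80% reduction, with a confidence interval calculated from the per-embryo values and accounting for litter.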